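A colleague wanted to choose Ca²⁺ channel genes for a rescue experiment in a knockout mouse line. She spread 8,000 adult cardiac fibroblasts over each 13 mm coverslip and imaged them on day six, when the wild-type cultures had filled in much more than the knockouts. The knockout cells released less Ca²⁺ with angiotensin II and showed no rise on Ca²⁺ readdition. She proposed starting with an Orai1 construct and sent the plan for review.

The rescue should wait, because slower growth could explain these traces. Both groups started near 60 cells/mm², and fibroblasts that stay sparse on glass become myofibroblast-like and can lose measurable entry.

Repeat with 10,000 pre-plated cells per 10 µL drop, at most about 6 mm wide, on dry coverslips. Add medium after one to two hours of humidified attachment. Compare patch interiors at equal culture age and density, above roughly 300 cells/mm². That target is tentative, so check α-smooth muscle actin and wild-type entry. Pursue channels if the defect persists.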